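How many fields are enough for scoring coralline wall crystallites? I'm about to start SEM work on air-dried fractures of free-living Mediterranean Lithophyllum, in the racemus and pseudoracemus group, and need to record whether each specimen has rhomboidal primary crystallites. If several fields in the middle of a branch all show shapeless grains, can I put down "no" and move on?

Where you look matters more than how many fields you take. Mid-branch fields are probably all perithallus, where these species show poorly formed rhomboids or granules. The same specimen has tidy rhomboidal plates in its hypothallus, the basal tissue, so your "no" could be wrong.

Go to the usual epithallial and meristem walls first. Look at the outer crystallites face-on, since edge-on plates mimic rods. Obvious rhomboids settle it, but the epithallus is often irregular too. In that case, try the prostrate cells growing over an old conceptacle. This secondary hypothallus has plates around 0.3–0.4 µm across. It's worth a look, though it isn't a validated route to better identifications.

Not every lab sees the same pattern, so test a few named specimens yourself. Shoot the walls between filaments in all three tissues, on the same break at the same magnification, then score blind and see how often each shows clear rhomboids.

If all you can find is grainy perithallus, put down "indistinct in perithallus, other tissues not seen".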